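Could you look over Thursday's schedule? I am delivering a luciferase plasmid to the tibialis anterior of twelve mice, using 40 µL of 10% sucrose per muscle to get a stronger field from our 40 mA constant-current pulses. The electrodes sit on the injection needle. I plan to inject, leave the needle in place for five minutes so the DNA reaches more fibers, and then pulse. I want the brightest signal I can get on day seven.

Drop the five-minute wait. Sucrose strengthens the field by lowering conductance, but in living muscle nearly half of that drop disappears within a minute, and by five you should expect no advantage. Even one minute can cost about half your expression.

Measure baseline conductance as current divided by voltage, and arm the stimulator with room for twice the baseline voltage. Then inject and pulse immediately, recording current and voltage again. Baseline conductance divided by pulse conductance approximates your field gain. These timings rest on limited evidence, so check zero, one and five minutes in separate muscles.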